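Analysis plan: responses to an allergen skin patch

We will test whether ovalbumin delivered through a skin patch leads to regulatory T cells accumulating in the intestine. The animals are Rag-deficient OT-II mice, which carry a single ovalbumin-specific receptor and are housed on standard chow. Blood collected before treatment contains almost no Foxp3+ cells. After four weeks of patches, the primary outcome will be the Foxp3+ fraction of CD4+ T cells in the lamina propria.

The patch effect will be the intestinal value in treated mice minus that in vehicle-patched littermates on identical food. Pretreatment blood will not serve as the reference.

The reason comes from a related strain. Rag-deficient DO11.10 mice never exposed to ovalbumin can carry a larger Treg fraction in the gut than wild-type mice, with none in the thymus and very few in the spleen. Laboratories have not found this consistently, and OT-II may have no such background. We will therefore first examine gut, spleen and thymus in our own untreated mice, alongside wild type.

Since the background is partly dietary, that survey will cover both chow and purified casein diet introduced before weaning. Every tissue and diet will retain its own baseline, expressed as a percentage and an absolute count.

We will not classify cells as thymic by Helios, Neuropilin-1 or DNA demethylation, which gut background cells can share with thymic Tregs. If untreated intestines contain Tregs, claims of new conversion will require transferring sorted naive Foxp3-negative cells into congenically marked hosts before patching.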